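Whatever disappears under an inhibitor gets credited to the target on its label, even when the inhibitor has done two things. I met this twice in today's reading.

DAPT blocks Notch signalling, but in endothelial cells it can also, by an unknown route, weaken calcium entry evoked by activating the channel Piezo1. A response that needs only calcium may then shrink and appear to need Notch.

In neuronal dendrites, T-type calcium channel blockers also lower the local voltage spike. A smaller spike should open fewer channels of other types, so the missing calcium probably exaggerates the T-type share. In both cases, a second action reaches the same readout.

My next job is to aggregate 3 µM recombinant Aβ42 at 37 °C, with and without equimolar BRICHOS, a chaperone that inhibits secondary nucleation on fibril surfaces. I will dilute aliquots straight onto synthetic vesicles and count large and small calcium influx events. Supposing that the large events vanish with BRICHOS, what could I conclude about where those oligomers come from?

I too would be naming a pathway from one agent's effect on an indirect signal. Any other way it has of lowering that signal would be counted towards the pathway. Secondary nucleation is my Notch, and an oligomer's ability to breach a membrane is my calcium entry or voltage spike, the thing assumed constant. If BRICHOS disarms finished oligomers, I will overestimate secondary production.

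For Aβ42, it does. The strongly permeabilising population is mainly primary, arising without fibrils, and is neutralised afterwards, while the weaker, secondary population is only partly reduced. Total loss is more than the kinetic effect predicts, since covering fibrils should spare primary production. I could report only abolished activity of unresolved origin.

To resolve it, I will follow each population from early lag to plateau and see which rises ahead of fibril mass. I will bypass primary nucleation with 2% fibril seeds, expecting few large events, and try an unrelated secondary-nucleation inhibitor, expecting them to persist. I will assign an origin when all three agree.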